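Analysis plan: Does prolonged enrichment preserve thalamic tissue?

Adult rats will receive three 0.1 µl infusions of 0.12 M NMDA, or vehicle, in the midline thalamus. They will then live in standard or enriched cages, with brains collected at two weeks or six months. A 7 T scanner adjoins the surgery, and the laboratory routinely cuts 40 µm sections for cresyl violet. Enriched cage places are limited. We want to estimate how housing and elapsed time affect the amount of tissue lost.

The primary outcome will be lesion volume on NeuN sections. Cresyl violet also labels glia, and low-magnification outlines capture only around half the damage. They shrink further over months, probably as gliosis subsides, which here could be mistaken for tissue recovery.

Eligibility will be decided before housing is randomised. One hour after infusion, we will acquire T2-weighted turbo-RARE images (TR 2000 ms, effective TE 48 ms, 0.08 mm pixels, 0.3 mm slices). Hyperintensity is then well defined and maximal, and is minimal with vehicle. We will confirm needle tip position and calculate bright volume as summed outlined area times slice spacing. NMDA rats below a preset cutoff will be excluded as probable failures.

Bright volume will not serve as baseline lesion size. It is roughly five times the eventual damage, so both housing groups would appear to heal. The ratio is too variable to correct.

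For histology, free-floating sections will be blocked and incubated in mouse anti-NeuN (1:2000, 18 hours, room temperature), followed by biotinylated secondary antibody (1:500, one hour), avidin-biotin peroxidase and diaminobenzidine. A blinded observer will trace the neuron-free zone, including gliosis, on every fourth section from a random start. Volume will equal summed area × 0.16 mm, with denser sampling whenever the Gundersen-Jensen coefficient of error exceeds 7%. Where tissue collapses, spared volume will also be compared with shams. Any brain with only cresyl violet available will have its borders verified at high magnification and be reported separately.

We will model NeuN volume on housing, survival time and their interaction.

Support for these procedures is narrow, and results from other laboratories are inconsistent. A pilot including vehicle controls will therefore compare scans with histology and fix our cutoff. It will also compare the two stains, using an undamaged structure to check for unequal shrinkage. Any change of scanner, dose or target will require recalibration.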